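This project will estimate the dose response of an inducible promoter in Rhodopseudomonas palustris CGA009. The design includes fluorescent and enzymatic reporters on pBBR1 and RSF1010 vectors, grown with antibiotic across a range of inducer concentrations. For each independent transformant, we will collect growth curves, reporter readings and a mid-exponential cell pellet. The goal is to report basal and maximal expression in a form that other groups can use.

A CGA009 culture can grow under selection and give signal while averaging less than one plasmid per chromosome. Kanamycin is prone to this with pBBR1-lacZ and RSF1010-mRFP, despite performing like gentamicin with pBBR1-mRFP. Gentamicin at 300 µg/mL will therefore be our default, and each combination of origin, marker and cargo must qualify separately.

We will first record the time to wild-type arrest under assay conditions and score survivors after ten days on nonselective plates, favoring rapid arrest without recovery.

The primary quality measure will be marker copies divided by dxs copies in total DNA, determined by qPCR at 90–110% efficiency. Constructs scoring below one will be excluded from curve fitting and rebuilt with another marker or integrated into the native plasmid. Normalizing to optical density cannot rescue them, because empty cells contribute biomass.

Reporters will be insulated from marker transcription, and fluorescent strains will have their dark fraction counted by cytometry. Any phototrophic work will require fresh qualification and an enzyme or RT-qPCR readout, because support for gentamicin's maintenance advantage there is indirect.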